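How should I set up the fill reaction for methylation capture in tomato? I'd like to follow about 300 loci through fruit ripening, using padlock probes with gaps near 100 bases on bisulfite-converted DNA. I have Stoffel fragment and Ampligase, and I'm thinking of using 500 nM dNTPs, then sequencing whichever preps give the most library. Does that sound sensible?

**Best answer:** Choose by sequencing, because probes that close empty also produce library. With those enzymes on converted DNA, 500 nM dNTPs can give a lower proportion of reads with inserts than 5–50 nM. Experience is mixed across labs, so see what your tomato DNA does.

Begin with 50 nM and fill at 50 °C for 16 hours. Run 5 and 500 nM beside it, two captures each. Using equal read counts, compare the insert fraction and how many loci are covered, since the lowest level may cover fewer. Take the best performer into your ripening series.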